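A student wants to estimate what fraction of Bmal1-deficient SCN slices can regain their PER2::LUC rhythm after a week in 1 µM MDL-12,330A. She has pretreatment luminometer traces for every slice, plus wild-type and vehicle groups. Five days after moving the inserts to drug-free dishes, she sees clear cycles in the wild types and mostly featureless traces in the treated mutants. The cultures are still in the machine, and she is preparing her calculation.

A trace shows peaks only if the tissue can oscillate and has actually restarted. Therefore:

Observed fraction = fraction capable of recovery × fraction of those restarted so far.

For wild types, the last factor approaches one after a single washout. For Bmal1-null slices after prolonged MDL-12,330A, it usually stays low until a second, perhaps because drug lingers or because their coupling-dependent rhythm needs another stimulus. Her current count therefore cannot separate lasting suppression from a pending restart, and wild types cannot supply the missing factor.

She must raise that factor experimentally. She should transfer every insert again into 1.2 mL of warm, drug-free medium with 0.1 mM luciferin, seal the dishes, and record at 36 °C for at least another week. Recovery means repeated peaks in the detrended trace, spaced comparably to that slice's baseline.

She should report recovered slices divided by treated slices after each washout. Support for this pattern is only qualitative, and comparing her two fractions will check it. Moving additional treated mutants into fresh drug would test handling alone.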